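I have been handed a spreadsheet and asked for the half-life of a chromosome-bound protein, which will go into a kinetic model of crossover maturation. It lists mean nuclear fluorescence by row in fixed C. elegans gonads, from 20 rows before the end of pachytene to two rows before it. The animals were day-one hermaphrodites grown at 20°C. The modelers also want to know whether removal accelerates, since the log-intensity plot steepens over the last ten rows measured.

Both answers depend on my time axis. If I call each row an hour, I will compress it unevenly, because nuclei slow as they advance. They travel about 0.79 rows per hour from row 20 to row 12, and about 0.57 beyond that.

I will set time to zero at row 20. For row r down to 12, time is (20 − r) ÷ 0.79. For later rows, it is 10.1 + (12 − r) ÷ 0.57. The series then spans about 28 hours, so using 18 would have made the half-life roughly a third too short.

A late row also represents about 1.4 times as long as a mid-pachytene row. Even constant exponential decay would look that much steeper when plotted by row. I will replot log intensity against hours before judging acceleration, and take the half-life from that fit.

These speeds have limited support, and the final rows are extrapolated. Before the parameter is fixed, I will ask for photoconverted H2B-Dendra2 bands to be tracked in both regions in our strain.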